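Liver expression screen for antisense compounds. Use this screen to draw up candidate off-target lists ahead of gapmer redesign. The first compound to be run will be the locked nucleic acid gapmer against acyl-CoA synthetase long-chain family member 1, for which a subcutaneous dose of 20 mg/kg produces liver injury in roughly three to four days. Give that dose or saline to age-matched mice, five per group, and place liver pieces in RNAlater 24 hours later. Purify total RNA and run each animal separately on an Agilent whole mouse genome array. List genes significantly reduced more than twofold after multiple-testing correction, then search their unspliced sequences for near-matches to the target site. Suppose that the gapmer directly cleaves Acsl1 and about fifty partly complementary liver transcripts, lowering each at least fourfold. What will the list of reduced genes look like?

An array records lower abundance without identifying its cause, so the main concern is that liver injury could add indirectly repressed genes. To overwhelm the screen, cell damage, inflammation or a change in cell composition would need to be well advanced at sampling. Here the tissue is taken at 24 hours, two to three days before injury appears. Gapmers reach the liver within hours and RNase H cleavage follows promptly, so direct knockdown should be established well ahead of that damage. Early stress responses and downstream effects of the lost transcripts may add some genes, but should not hide the direct targets. Induced inflammatory genes would not enter a list of reductions.

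A second concern is that short near-matches occur by chance in long unspliced sequences, so a match does not prove cleavage. That is acceptable for a candidate list, and including introns is appropriate because gapmers also cut nuclear pre-mRNA.

A fourfold fall comfortably exceeds the twofold threshold and should usually survive correction with five animals per group, although a few weakly expressed or poorly probed transcripts may be missed.

The list should therefore contain Acsl1 and most of the roughly fifty cleaved transcripts, with some additional indirect changes. It should be clearly enriched for near-matches to the target site, especially among the strongest reductions, and will be a suitable starting point for redesign.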